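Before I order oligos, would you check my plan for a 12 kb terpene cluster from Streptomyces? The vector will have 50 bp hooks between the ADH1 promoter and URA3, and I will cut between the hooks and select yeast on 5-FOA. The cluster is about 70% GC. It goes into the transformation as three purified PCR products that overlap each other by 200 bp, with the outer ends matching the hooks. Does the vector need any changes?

Your vector is fine as planned. Short hooks can fail when fishing a scarce target out of total genomic DNA, and that is when 1 kb arms flanking the whole URA3 cassette earn their extra work. You are supplying purified amplicons with matching ends, which yeast readily assembles through 50 bp of homology. Keep the hook insert within about 130 bp, linearize, and add the fragments in roughly equimolar amounts. Select for the backbone marker with 1 mg/ml 5-FOA, check every junction, and sequence the finished plasmid for PCR errors.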